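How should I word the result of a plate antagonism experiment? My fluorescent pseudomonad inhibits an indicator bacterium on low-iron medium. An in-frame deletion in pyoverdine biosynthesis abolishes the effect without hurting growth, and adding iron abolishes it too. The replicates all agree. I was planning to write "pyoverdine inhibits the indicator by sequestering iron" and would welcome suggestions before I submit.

With those data, write: "Inhibition requires the biosynthetic gene and low iron; the active compound remains unidentified."

Knocking out pyoverdine synthesis can also knock out another antimicrobial, possibly through shared machinery or lost signalling. Iron shuts down that same pathway, so your two observations are really one argument. Even complementation would only confirm that the gene matters.

To earn your original sentence, do the following, giving priority to the first two items.

1. See whether the pure compound does the job. Capture it from filtered supernatant on C18, wash with water, elute with 70% acetonitrile and get rid of the solvent. Run an HPLC purity check, because cartridges retain other metabolites as well. Measure how much your strain makes and test a range around that level, using your original indicator and agar. Run iron-saturated and solvent-only controls. Slight inhibition at a huge dose does not explain a strong zone.

2. Try to get pyoverdine without antagonism. Measure each in several low-iron media, including glucose minimal and casamino acids, and see whether any inactive mutants still produce it. Spot the extracts on identical agar, since the medium can change how sensitive the indicator is. Lots of pyoverdine with no inhibition suggests that something else is needed.

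3. Find out where the activity goes. Use ethyl acetate on both cells and supernatant from the active medium, and keep the aqueous phase for its pyoverdine. Fractionate by reversed-phase HPLC with a final hold at 100% acetonitrile, or you may leave the inhibitor on the column. Assay everything and treat the mutant identically.

4. Delete other suspects, such as lipopeptide synthesis genes. Partial loss of the zone hints at more than one contributor.

Your sentence is justified once realistic concentrations reproduce the inhibition, activity co-purifies with pyoverdine, and loading it with iron removes the effect. That is quite possible, since siderophores often act this way. Evidence for the alternative is narrow and its mechanism unproven, so let these tests decide for your strain.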